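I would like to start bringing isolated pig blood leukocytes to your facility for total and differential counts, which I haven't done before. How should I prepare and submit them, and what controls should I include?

Please book a small pilot of two or three pigs first, so we can confirm the porcine setting, minimum volume and performance on your preparations. Analyser totals usually transfer well to isolated cells, but plan to take the differential from cytospins. Even gentle isolation can make neutrophils release myeloperoxidase, so peroxidase-based analysers such as the ADVIA count some as monocytes, sometimes without a flag. The pilot will show how far this affects your pig cells.

Aim for 0.5 to 1 mL at about 5 million cells per mL, in calcium- and magnesium-free PBS with 0.5% BSA and 2 mM EDTA. Wash out the separation medium at about 300 g for 10 minutes, and pass any clumpy samples through a 70 µm strainer. Bring them unfixed at room temperature, ideally within an hour of finishing. Include the animal ID, bleed time, isolation method and total suspension volume, which you'll need for yield.

For controls, please include:

- Matched EDTA whole blood and a fresh smear provide the starting counts. Mix the tube immediately, as pig blood clots quickly.
- A buffer blank reveals background counts.
- A chamber count with trypan blue checks the total and gives viability, which the analyser won't.
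- Two air-dried cytospins of 50,000 to 100,000 cells each allow a manual differential of at least 200 cells.

For absolute counts, multiply the analyser total (the baso channel on an ADVIA) by the cytospin percentages. Tell us if you're using young piglets, whose nucleated red cells can inflate white counts.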